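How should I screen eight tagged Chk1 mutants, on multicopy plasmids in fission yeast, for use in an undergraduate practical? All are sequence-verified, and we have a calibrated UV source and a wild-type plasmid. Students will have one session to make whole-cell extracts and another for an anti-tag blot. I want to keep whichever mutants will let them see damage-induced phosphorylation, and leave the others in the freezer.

**Best answer:** People often fret about the UV dose, but your calibrated source takes care of that.

You are sorting responders of unknown strength, and any test with a detection floor will group the feeble with the inactive. With multicopy Chk1, a mutant can be phosphorylated yet show no shift in extract, even when wild type shifts. Calling it negative would require immunoprecipitation from about 10 mg and blots for phospho-S345 and the tag.

That error only matters, though, if you conclude that phosphorylation is absent. You are asking what students will see in whole-cell extract. A mutant with hidden phosphorylation stays in the freezer just as an unphosphorylated one does.

Use the ordinary shift assay under class conditions. Run untreated and irradiated extracts side by side, include wild type, probe for the tag, and keep the mutants with a clear, repeatable induced shift.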